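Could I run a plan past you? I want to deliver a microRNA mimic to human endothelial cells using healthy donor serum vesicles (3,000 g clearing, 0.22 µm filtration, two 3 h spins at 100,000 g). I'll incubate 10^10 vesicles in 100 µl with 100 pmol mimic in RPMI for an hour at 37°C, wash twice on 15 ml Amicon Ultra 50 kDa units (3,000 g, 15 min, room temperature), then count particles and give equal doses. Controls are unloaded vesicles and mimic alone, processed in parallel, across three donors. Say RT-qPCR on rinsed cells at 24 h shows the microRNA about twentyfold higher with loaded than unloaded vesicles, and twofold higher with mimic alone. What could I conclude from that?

Let's start with what goes into the tube. We have roughly 6,000 mimic molecules per particle, so even a small fraction associating could give a strong PCR signal. We also can't assume that a 50 kDa membrane clears all the free duplex, which is about 14 kDa but rigid and charged. Could carryover explain the result? Our parallel mimic-only control gives twofold against twentyfold, so the loaded preparation would need to carry over roughly twenty times more free mimic, assuming a proportional response. With equivalent retentate volumes dosed, that is an unlikely explanation for the whole difference.

Next, we could lose, rupture or aggregate vesicles on the filter. Some loss is likely, but we count after washing, and the unloaded vesicles receive the same handling. To mislead us, damage would have to differ sharply between the two preparations and itself raise this particular microRNA many times over. Two short spins at 3,000 g give us little reason to expect that, so this is mainly a matter of yield.

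Finally, we should ask what we are calling delivery. Serum pellets contain some lipoproteins and protein complexes that could also carry RNA, and RT-qPCR counts mimic in endosomes or stuck to the surface along with that in the cytoplasm. These limit what we can say about the route and activity, but they don't undo the comparison.

So we can conclude that incubation with the vesicle preparation transfers the microRNA to endothelial cells, giving about tenfold higher cell-associated levels than identically processed mimic alone. The plan supports that reading as it stands. To claim encapsulation as well, we would test RNase protection after protease treatment, with and without detergent. To claim functional delivery, we would show repression of a target or reporter against vesicles loaded with a scrambled mimic.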